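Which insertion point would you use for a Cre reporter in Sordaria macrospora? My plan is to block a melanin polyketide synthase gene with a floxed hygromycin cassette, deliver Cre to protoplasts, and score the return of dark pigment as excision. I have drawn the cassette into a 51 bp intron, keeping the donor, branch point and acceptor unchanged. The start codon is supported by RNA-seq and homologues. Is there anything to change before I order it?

Move the cassette to about 7 bp upstream of the start codon, without removing any native bases. It should still block pigment, and the leftover loxP can be almost neutral there, provided it introduces no start codon. In a 51 bp intron, the same scar can make colour late and faint, possibly because its hairpin hinders splicing despite your preserved signals. You would then underestimate excision. This rests on little evidence, and experience differs between labs, so grow several genotyped excisants beside wild type and the parent to set your scoring day and threshold.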